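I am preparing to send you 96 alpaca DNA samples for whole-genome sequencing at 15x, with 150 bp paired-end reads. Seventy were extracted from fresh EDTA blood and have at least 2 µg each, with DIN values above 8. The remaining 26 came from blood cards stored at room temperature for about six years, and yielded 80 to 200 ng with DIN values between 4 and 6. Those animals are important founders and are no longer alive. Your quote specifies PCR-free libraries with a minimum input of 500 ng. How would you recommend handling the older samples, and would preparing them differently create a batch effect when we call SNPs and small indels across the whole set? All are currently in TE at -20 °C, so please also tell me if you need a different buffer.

We recommend keeping the 70 fresh samples PCR-free and preparing the 26 founders as low-input libraries, which would need a revised quote.

1. We would pilot three founders spanning the DIN range, using 20 to 50 ng, DNA repair and about four to six PCR cycles. Please keep any remaining cards.
2. Founders should get about 20x raw coverage to offset duplicates and shorter inserts.
3. Preparing four fresh samples both ways would measure the library effect.

Expect a small batch effect for SNPs and a larger one for indels, especially in homopolymers. Call all 96 jointly, set filters using the replicates, and scrutinise variants seen only in founders, which could reflect storage damage.

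TE is generally fine, but tell us the EDTA concentration, as 1 mM can inhibit enzymatic fragmentation. Please ship them frozen as they are, since buffer exchange loses DNA.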